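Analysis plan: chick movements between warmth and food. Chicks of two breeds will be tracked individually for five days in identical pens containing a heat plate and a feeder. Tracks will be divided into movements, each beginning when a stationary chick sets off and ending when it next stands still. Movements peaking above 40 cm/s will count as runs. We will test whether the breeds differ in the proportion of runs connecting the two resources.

Animals speed up and slow down gradually, so bouts containing only above-threshold frames can omit both ends of a journey. Such bouts need about one second of track added on each side before routes are assigned. Our runs extend from standstill to standstill and already include both ends, so we will use their recorded boundaries. Each will be labeled heat, feeder, both or neither. We will compare predicted probabilities from a multilevel multinomial model with breed × day and chick-specific intercepts and day slopes.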